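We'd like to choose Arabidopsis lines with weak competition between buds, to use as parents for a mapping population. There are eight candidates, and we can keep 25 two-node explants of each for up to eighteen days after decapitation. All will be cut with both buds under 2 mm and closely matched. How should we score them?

Unequal starting buds would be most people's concern, but your matching deals with that. I'd think instead about the long stretch between trigger and finish, during which a state can arise and disappear. In bacteria making the pigment pyomelanin, the precursor can peak at first colour and be almost absent from dark cultures, probably through oxidation.

Dominance can be similarly temporary. In some genotypes the winning branch halts, and the loser then makes up the distance. Selecting on final evenness could give you parents whose buds compete strongly.

Evenly matched branches count as weak competition only if they grew concurrently. Record both lengths every day, and calculate the longer branch's fraction of the total for explants with a bud that passes about 2.5 mm/day. Plot this index over time, since a rise and fall exposes catch-up. Choose lines in which it usually stays near 0.5 while both buds elongate.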